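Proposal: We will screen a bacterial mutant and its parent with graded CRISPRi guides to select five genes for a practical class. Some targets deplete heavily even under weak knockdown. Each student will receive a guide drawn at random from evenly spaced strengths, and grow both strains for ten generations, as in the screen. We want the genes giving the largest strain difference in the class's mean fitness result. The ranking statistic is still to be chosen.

Review: The obvious statistic, area between fitness curves, merges all strengths, and merging plays down any effect restricted to a few. A highly sensitive gene may differ between strains only with its weakest guides, because the others drive both to the floor. A search for every altered gene would therefore also compare fitness at zero strength.

Some of your genes may well behave this way. However, your students will sample strengths evenly and average their results, so their difference will be diluted just as the area is. Area estimates the very quantity you want. Rank by its magnitude and take the top five.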